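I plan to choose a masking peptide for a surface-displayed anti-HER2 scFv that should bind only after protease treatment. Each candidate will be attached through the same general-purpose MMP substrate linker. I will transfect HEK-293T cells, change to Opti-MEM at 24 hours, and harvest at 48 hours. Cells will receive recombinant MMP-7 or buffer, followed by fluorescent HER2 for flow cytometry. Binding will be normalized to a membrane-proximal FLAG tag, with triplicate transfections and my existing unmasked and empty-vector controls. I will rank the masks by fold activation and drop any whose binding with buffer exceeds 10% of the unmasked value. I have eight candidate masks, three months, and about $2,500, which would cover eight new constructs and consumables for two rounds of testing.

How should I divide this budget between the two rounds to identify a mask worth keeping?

My 10% cutoff treats binding in the buffer sample as a failure of the mask. But those cells will have spent up to two days making and displaying a protease substrate before I add anything. I picked a general-purpose linker, and I have no evidence that it survives in this culture. HEK-293T cells have their own surface proteases, including ADAMs, which can cut some MMP substrates, though results differ between labs on whether these cells appreciably cleave such linkers. Switching to Opti-MEM also removes most serum protease inhibitors for the final day.

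If some linker is already cut, even an excellent mask will look leaky and give poor fold activation. All eight share that linker, so I could discard the whole set for one reason unrelated to masking. FLAG would not warn me, because it stays on the cell when the mask leaves. I cannot say that cleavage is more likely than not, but it is plausible enough to affect what I order.

Differences in expression worry me less, since FLAG normalization handles those reasonably well. Empty vector covers nonspecific HER2 sticking, and triplicates cover transfection scatter. None of these, nor the unmasked control, distinguishes a weak mask from a missing one. Screening all eight and then repeating the best would spend my construct money before making that distinction.

A matched, noncleavable linker would make it. If that version blocks binding while the cleavable version leaks in buffer, premature cutting is the likely explanation. If both block and MMP-7 activates only the cleavable one, the design works. If both leak, the mask is probably weak and the linker remains unjudged, so I should add a small tag ahead of the mask, whose loss relative to FLAG would report cutting directly.

I will spend about $700 and the first month on my most promising mask in those two tagged versions, using the planned culture conditions with and without MMP-7. The remaining $1,800 goes to round two, ordered only once I have a linker and medium that keep the mask attached until treatment. That should cover six more masks, screened beside the first in triplicate. Giving up my least promising candidate is a fair price for a ranking I can interpret.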